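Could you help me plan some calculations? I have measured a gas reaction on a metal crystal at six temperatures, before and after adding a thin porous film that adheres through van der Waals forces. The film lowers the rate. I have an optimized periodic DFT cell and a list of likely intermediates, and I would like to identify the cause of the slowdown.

Plan on two versions of the whole pathway, because your film's sideways position is unknown and can change individual barriers by roughly 0.7 eV. Starting from your cell, relax the film entirely in one version. In the other, lock only its atoms' x and y. Locking z too would probably inflate repulsion from adsorbates. Calculate reactant entry and product escape through the film in both. Then run separate kinetic models to see whether the barrier differences reach the measured rate. Claim a cause where both agree, and otherwise report the range.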